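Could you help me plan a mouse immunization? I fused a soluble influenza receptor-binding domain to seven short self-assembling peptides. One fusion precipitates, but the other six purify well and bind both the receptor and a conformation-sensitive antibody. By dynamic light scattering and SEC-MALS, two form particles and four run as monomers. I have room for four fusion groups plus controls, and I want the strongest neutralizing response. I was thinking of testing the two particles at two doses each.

Use some of those groups for the apparent monomers. A fusion can look monomeric by both methods and still be much more immunogenic than unfused antigen. Weak oligomers might form in crowded tissue, or the peptide might engage antigen-presenting cells, though neither explanation is proven.

1. Drop the precipitating construct. Exclude others only for poor purity, inadequate yield or lost native binding, and keep their monomeric fractions.

2. Look for avidity by surface plasmon resonance. Over immobilized receptor, inject each fusion and the unfused domain at 200 nM for two minutes, then follow dissociation for fifteen minutes. Plot ln(R/R0) against time, where R is the response and R0 its value when dissociation starts. For simple binding, the slope is −koff. Run about six repeats, since differences may barely exceed scatter. Slower dissociation or a stronger receptor ELISA signal favors a fusion, but neither is required.

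3. If you have spare mice, inject comparably dye-labeled fusion and unfused domain into opposite footpads. Image the popliteal nodes for at least 72 hours and compare within each mouse. A fusion that trails after one day can lead after three.

4. Fill the four groups using these hints, prior evidence of assembly and variety of peptide type. Two particles and two apparent monomers would be reasonable. Break ties toward small or shielded scaffolds, which tend to attract fewer antibodies themselves.

5. Immunize alongside unfused antigen with identical domain boundaries, dose and adjuvant. Measure neutralization, antigen titers and anti-scaffold titers, and choose your lead from those results.

The evidence is narrow, and neither dissociation nor retention is an established predictor. Check afterward whether either one, or size, tracked neutralization in your own panel.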